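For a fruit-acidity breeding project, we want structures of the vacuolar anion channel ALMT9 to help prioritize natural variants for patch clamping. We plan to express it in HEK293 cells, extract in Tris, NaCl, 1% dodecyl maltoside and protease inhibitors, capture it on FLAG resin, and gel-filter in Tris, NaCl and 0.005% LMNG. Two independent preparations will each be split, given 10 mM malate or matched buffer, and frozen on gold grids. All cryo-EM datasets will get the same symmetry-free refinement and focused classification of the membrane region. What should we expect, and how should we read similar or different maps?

You should expect a dimer with a membrane pore and a cytosolic helical domain, and quite possibly very similar maps with and without malate. ALMT9 is activated by voltage as well as cytosolic malate, and a micelle has no membrane potential, so both samples may favour nonconducting states. Your split preparations and identical symmetry-free processing make batch effects and imposed symmetry unlikely sources of a false difference.

The less obvious issue is lipid. Detergent could strip structural lipids, but dodecyl maltoside and LMNG are mild enough that tightly held ones often survive. Lipids carried over from the HEK293 cells could then occupy side openings or reach into the pore itself. You are adding no sterol supplement or reconstitution lipid, which removes those sources of confusion, although detergent tails can look much the same. I cannot be sure such density will appear, but the risk is mistaking a head group for malate, or calling a wide pore open when unmodelled lipid blocks it. Such a block could be either real regulation or a consequence of extraction.

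Malate may also change the proportions of classes more than their shapes. A shift that repeats in both preparations would support a malate-dependent effect in detergent, whereas one seen only once could reflect ice or classification. Similar maps would not show that malate fails to bind or activate.

Go ahead with the preparation as designed, leaving elongated pore densities assigned only as lipid or detergent and withholding the label of open from any class on width alone. Prioritize variants at pore-lining charges, side openings and reproducibly moving regions, and let patch clamping establish their effects on conduction.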